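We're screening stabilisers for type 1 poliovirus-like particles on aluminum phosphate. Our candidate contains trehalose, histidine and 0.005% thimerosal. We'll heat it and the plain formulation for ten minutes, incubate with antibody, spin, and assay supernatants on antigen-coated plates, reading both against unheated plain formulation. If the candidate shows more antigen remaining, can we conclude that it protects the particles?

Your candidate's ingredients will be present during the measurement as well as the heating, while your standard contains none of them. Substances riding along with a target often weaken the response used to measure it. In mass spectrometry of plasma, certain amino acid signals grow once most sodium is removed, probably because sodium impedes ion formation. The peak reports on the surroundings as well as the amount.

Here the known offender is thimerosal. It passes into the wells with the supernatant and can reduce the maximum signal and change the slope without any heating. Damage to the coating antigen or antibody is suspected. Because a competitive ELISA translates paler wells into more antigen, this could produce your hoped-for result, so it wouldn't establish protection. Thimerosal actually makes these particles less heat-stable, and you might miss that.

Hold an unheated portion of each complete formulation at 4 °C, including the thimerosal in the candidate's. Dilute each beside its heated partner, all in one run. Fit each reference separately, and apply its plateaus and slope only to that partner. Calculate 100 × reference EC50/sample EC50, and judge protection by comparing those two percentages.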